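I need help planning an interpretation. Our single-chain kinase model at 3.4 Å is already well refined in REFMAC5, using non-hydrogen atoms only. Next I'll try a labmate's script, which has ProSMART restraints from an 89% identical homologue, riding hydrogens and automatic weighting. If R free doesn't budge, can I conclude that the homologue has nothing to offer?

That script makes a second change, one that hardly feels like a change because the list of refined quantities stays the same. Such passengers can still affect the outcome, and two opposing effects can add up to an apparent null.

Your passenger is the hydrogens. In REFMAC5 at worse than 3 Å they usually lift R free by about half a percentage point, though why is unknown. A well-refined model may gain only modestly from a homologue, so you could see that gain cancelled and abandon useful restraints.

Edit the script to say MAKE HYDROGEN NO, and leave its weighting alone. Run the homologue restraints for 40 cycles without jelly-body restraints. Then run 20 cycles with only jelly-body restraints, at sigma 0.01, and judge the homologue by R free and Ramachandran statistics after that second run.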